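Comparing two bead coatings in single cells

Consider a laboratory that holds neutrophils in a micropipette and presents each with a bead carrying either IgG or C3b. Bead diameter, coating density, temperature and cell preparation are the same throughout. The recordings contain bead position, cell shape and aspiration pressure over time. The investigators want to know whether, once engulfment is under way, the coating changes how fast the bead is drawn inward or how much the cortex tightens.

Pipette delivery becomes misleading when it is used to predict how often beads bound in suspension will be engulfed. A weak opsonin can perform well on a held cell, possibly because contact is longer and firmer. Questions about frequency therefore call for freely mixed samples and quenching of external bead fluorescence.

Here, however, both quantities describe an engulfment that has already started. The chance of starting does not enter into either, and the micropipette recordings are the appropriate data.

Analyze them in the standard way. Plot bead position against time and take the slope during inward movement as the pull-in speed. Obtain cortical tension from the law of Laplace, T = ΔP/[2(1/Rp − 1/Rc)], where ΔP is the suction that holds a hemispherical projection in the pipette, Rp is the pipette's inner radius, and Rc is the radius of the cell body outside it. Compare the coatings at equivalent stages of engulfment and within each donor. Report the outcome as a comparison of engulfment mechanics in pipette-held cells.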